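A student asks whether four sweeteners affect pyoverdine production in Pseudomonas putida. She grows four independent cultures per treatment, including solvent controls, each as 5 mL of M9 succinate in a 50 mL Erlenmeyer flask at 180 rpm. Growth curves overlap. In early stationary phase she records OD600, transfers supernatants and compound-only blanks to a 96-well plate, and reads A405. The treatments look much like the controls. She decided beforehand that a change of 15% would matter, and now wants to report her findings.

**Question 1. When can the vessel make a negative pyoverdine result misleading, and does that concern apply here?**

The concern arises when bacteria grow in microplate wells. Oxygen can be limited there even with shaking, and if that restrains production in the controls, inhibition may be concealed. The evidence is limited, but it justifies retesting plate negatives in well-aerated flasks before making a broader claim.

Her cultures already grew in shaken flasks at one-tenth of their capacity. The plate only held supernatants for reading, after the pigment had been made, so it could not have restricted production. She can proceed with the ordinary analysis and needs no further cultures on this account.

**Question 2. How should she calculate the effect of each sweetener?**

She first subtracts the matching blank from each A405 reading, using medium with sweetener for treated samples and medium with solvent for controls. This corrects for absorbance or scattering by the additions. Next she divides each corrected reading by that culture's OD600.

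She then calculates R = mean normalized treated signal / mean normalized control signal. Percent reduction is 100 × (1 − R). Finally, she obtains a 95% confidence interval for each ratio, for example by Fieller's method. The independent cultures are her replicates, so any repeated readings of one supernatant should be averaged first.

**Question 3. What may she conclude?**

She compares each interval with her chosen range of 0.85 to 1.15. If it lies wholly inside, she reports no substantial effect of that sweetener. If it crosses a boundary, a meaningful change has not been excluded, and she may need more replication. Her report should name the strain, concentration, medium, temperature, flask size, fill volume, shaking speed and sampling phase. With sufficiently narrow intervals inside that range, her negative result stands for those conditions.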